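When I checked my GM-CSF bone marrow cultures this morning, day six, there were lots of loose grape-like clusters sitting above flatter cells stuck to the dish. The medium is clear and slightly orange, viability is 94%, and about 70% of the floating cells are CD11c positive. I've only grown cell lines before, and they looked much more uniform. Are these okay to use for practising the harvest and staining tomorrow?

Yes, they sound just right for day six. Loose clusters above a layer of flatter, adherent cells are what GM-CSF marrow cultures should look like. The clusters contain developing dendritic cells, while the firmly attached cells are mostly macrophage-like. Your viability is good, 70% CD11c is typical, and clear, slightly orange medium reflects normal metabolism. If they're due a feed today, replace half the medium with fresh medium containing your usual GM-CSF, commonly 20 ng/mL. Spin down what you remove and return those cells to the dish.

Tomorrow, pipette the medium gently over the surface a few times to collect the floating and loosely attached cells, then rinse once with PBS. Leave the firmly stuck cells behind. Spin at about 300 g for five minutes, resuspend in cold PBS with 2% serum and 2 mM EDTA, and count. Keep them cold from here, since handling and replating encourage maturation.

Use about 200,000 to 500,000 cells per tube. Block Fc receptors with anti-CD16/32 for ten minutes, because these cells bind antibodies readily, then stain for 20 to 30 minutes on ice in the dark. CD11c, MHC II, CD11b and a viability dye make a good starter panel. If the dye is a fixable one, apply it first in protein-free PBS. Wash twice and filter before running, and set aside cells for unstained and single-stain controls.

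They're larger and more autofluorescent than lymphocytes, so you may need to lower the scatter settings. Expect a spread of MHC II among the CD11c-positive cells, along with some CD11c-negative granulocytes and precursors. If you have a spare dish, add 100 ng/mL LPS tonight and include CD86 tomorrow, which will show you what mature cells look like beside the untreated ones.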